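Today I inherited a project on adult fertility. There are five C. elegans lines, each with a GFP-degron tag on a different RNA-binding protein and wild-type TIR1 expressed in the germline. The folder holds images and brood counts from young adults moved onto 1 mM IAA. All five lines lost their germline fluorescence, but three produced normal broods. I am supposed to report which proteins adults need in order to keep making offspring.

These counts arise when an auxin brings TIR1 to the tagged protein, the protein is degraded, and reproduction proceeds on whatever remains. Each normal brood therefore reflects one compound at one dose.

In larval development, IAA and K-NAA can give different phenotypes for the same target, and GFP loss does not reveal which will be more severe. Some defects also emerge only when IAA is raised to 4 mM. I cannot clear those three proteins from dark germlines. The evidence covers few targets and concerns larvae, so I need to check directly whether fertility behaves similarly.

I will split age-matched adults from every line among 4 mM IAA, 1% ethanol to match my 400 mM stock, 4 mM K-NAA, and plain plates. The TIR1-only parent gets all four too, in case the treatments themselves reduce broods. I will image after at least two hours, count offspring daily, and compare each auxin with its own control.

A repeatable, target-specific drop on either counts. I will record "no requirement detected" only where both give normal broods and verified depletion.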